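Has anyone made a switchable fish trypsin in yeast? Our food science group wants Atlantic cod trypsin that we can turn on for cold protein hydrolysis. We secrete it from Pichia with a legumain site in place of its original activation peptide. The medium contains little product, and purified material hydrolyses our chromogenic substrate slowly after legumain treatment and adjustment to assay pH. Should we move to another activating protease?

First reinstate the cod trypsinogen's entire acidic propeptide between the secretion signal and the legumain site. Legumain should still cut directly before mature trypsin, removing all the upstream residues. Any tag belongs at the C-terminus.

Deleting that propeptide can reduce both the protein recovered and its activity after cleavage, the latter by severalfold. Changing activators would carry the same possible defect into your next construct.

This advice rests on a small amount of mammalian-cell evidence, so test it for cod enzyme in yeast by growing both designs side by side. Log yield per litre and activity per milligram separately. Incubate each with and without legumain until activity levels off, then take the ratio of treated to untreated Vmax. Check propeptide removal on an immunoblot and sequence the new N-terminus.

Also expose the zymogen to spent medium and your feedstock to look for unwanted activation. The restored segment remains a target for enterokinase, so this design is unsuitable for material containing that enzyme, as fish viscera may.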